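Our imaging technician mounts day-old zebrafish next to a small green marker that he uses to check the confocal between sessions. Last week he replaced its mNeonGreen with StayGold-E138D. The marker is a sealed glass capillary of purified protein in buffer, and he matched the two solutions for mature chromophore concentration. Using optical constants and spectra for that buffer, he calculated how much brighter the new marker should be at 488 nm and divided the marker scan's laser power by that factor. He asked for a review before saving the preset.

The calculation is appropriate, and he can save the preset.

There is a similar-looking situation in which it would fail. When zebrafish make these proteins from membrane-targeted, codon-optimised mRNA, StayGold-E138D gives only about half the signal of mNeonGreen at one day old. mBaoJin is dimmer as well, and mStayGold simply keeps pace. Their merit in the fish is photostability. Because signal there also depends on how much protein folds, matures and persists, even a discounted purified-protein estimate can call for half the power really needed. That situation requires green intensity to be normalised to co-injected mScarlet3.

His protein, though, is in a sealed capillary. It is already purified and mature, its concentration is matched, and it sits in the buffer to which the optical constants apply. The fish beside it play no part in producing it. Purified-protein brightness is exactly the property he is imaging, so the standard procedure holds.

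1. For each protein, multiply the peak extinction coefficient by the excitation at 488 nm, expressed as a fraction of the peak.
2. Multiply that result by the quantum yield and by the fraction of the emission falling within the detection band.
3. Divide the E138D value by the mNeonGreen value. The chromophore concentrations are equal, so they cancel.
4. Divide the old marker power by this ratio, which is valid while excitation remains below saturation.
5. Keep the gain, pinhole, dwell time, zoom and depth within the capillary as they were.
6. Take the normal session image, confirm that it lies within the detector's range, and log the power after the objective.

This is what he has done, with only the routine image and log entry remaining. He has no reason to double the power or inject any calibration embryos. The preset should be labelled as the capillary scan, and he can carry on using it as planned.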